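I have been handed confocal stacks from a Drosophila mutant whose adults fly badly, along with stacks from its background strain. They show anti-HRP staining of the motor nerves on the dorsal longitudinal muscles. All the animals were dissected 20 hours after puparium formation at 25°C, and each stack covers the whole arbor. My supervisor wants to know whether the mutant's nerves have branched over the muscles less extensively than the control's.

The natural first move is to trace the HRP signal and compare total length. Is there any reason to distrust that here? Length misleads when it stands in for synaptic health in aging adults. HRP marks membrane regardless of the state of the synapses, so an old arbor can stay long or even grow while its boutons lose Synapsin and dPak. For that question I would score the share of boutons keeping each marker.

These animals, though, are 20-hour pupae. Their nerves are still spreading over developing muscle, and mature adult boutons have yet to form. There is no age-related decay for the membrane to conceal, and the extent of outgrowth is exactly what I have been asked about.

I will go ahead with tracing. I will code the filenames, follow each arbor in three dimensions, and record total length and branch number. Then I will compare genotypes with one value per pupa. If the mutant arbors are shorter, I will report less extensive branching at this stage.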